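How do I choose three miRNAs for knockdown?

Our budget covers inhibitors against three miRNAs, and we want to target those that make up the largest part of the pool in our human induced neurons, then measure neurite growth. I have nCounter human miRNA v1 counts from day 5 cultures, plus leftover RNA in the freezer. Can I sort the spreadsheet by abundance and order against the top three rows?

Best answer: Run qPCR for miR-124 before ordering, however low it appears in your spreadsheet. That kit can leave it undetected even where it outnumbers all other miRNAs combined, so you could omit your strongest candidate. Neither renormalizing nor rechecking the top rows would recover it.

Include any other expected neuronal miRNAs that are missing or near background. On the same RNA, assay at least two anchors, meaning species that count well above background and amplify reliably. Normalize the panel data to its positive controls. For any abundant target that the panel missed, work out the following for each replicate and anchor:

Estimated counts = anchor counts × 2^(anchor Cq − target Cq).

Put the mean across anchors in place of the failed reading, flag it as qPCR-derived, and rebuild the totals, shares and ranking. Choose your inhibitors from that ranking.

The estimate assumes comparable reverse transcription, near-doubling each cycle and representative anchor probes, so check that each anchor alone picks the same three. The gap is only thinly documented, but you can test it by running synthetic miR-124 on the panel.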